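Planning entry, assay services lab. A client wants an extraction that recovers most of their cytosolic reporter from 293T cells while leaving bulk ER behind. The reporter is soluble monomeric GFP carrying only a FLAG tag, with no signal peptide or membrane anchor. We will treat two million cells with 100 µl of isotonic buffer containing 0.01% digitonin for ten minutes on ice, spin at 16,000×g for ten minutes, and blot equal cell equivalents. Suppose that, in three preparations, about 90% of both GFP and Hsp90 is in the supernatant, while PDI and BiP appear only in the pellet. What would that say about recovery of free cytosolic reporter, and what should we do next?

The reading to be tested is that digitonin opened the plasma membrane and released the cytosol while sparing the ER. The obvious competitor is wholesale lysis, which would also put GFP and Hsp90 in the supernatant. However, PDI and BiP are soluble proteins of the ER lumen and would escape if that membrane were substantially breached. Their confinement to the pellet argues directly against this, and their detection there shows that both antibodies worked. Trace leakage below the blot's sensitivity would not matter to a request about bulk ER.

A second possibility is that the supernatant contains reporter carried in small membrane fragments, since 16,000×g does not clear every vesicle. That would deserve attention for a secreted or anchored construct. This one has no signal peptide or anchor, FLAG supplies neither, and the lumenal markers give no sign of bulk ER vesicles remaining in suspension. Some GFP will have diffused out of the nucleus, but a protein of this size exchanges freely through nuclear pores and belongs to the same soluble pool.

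The percentage could also be inflated by unequal loading or by the preferential escape of a small protein from barely permeabilized cells. Equal cell equivalents deal with the first concern. The matching release of Hsp90, a much larger dimer, deals with the second and shows that the digitonin dose is adequate for this cell number. The remaining tenth is readily explained by liquid trapped in the pellet and a few unopened cells. Blot quantification is approximate, but agreement across three preparations comfortably supports a claim of most, and more detergent would gain little while endangering ER integrity.

Such a result would show, with high confidence, that the extraction recovers most of the free cytosolic reporter, about 90%, while leaving bulk ER in the pellet. Adopt the protocol as written and proceed with the client's samples. No further controls or optimization are needed.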